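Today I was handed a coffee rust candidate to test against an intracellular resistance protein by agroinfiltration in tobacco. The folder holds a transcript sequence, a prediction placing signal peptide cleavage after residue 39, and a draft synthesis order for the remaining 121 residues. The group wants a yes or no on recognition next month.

Thirty-nine seems long. If that cut is even slightly too deep, I could lose recognition and wrongly report a no. I cannot rely on full length alone, because some effectors need the signal peptide removed. I will order the whole spliced coding sequence, check another predictor, and compare deletions of 0, 21, 27, 33 and 39 residues, plus any alternative site. Those spacings are only starting guesses. All go into one vector, tested with and without the resistance gene. Repeatable, gene-dependent necrosis from any of them counts.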